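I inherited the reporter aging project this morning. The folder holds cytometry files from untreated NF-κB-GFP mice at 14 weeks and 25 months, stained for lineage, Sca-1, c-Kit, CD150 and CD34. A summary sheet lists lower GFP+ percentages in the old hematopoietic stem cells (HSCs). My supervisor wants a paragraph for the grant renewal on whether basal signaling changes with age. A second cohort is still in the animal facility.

The natural first move is to average the percentages and write that signaling falls. But what would I be counting? I would see only cells that crossed the GFP threshold and still looked like HSCs at harvest. I could miss a steady low signal entirely, and also miss old cells that responded hard and differentiated.

With few positives, I can approximate the fraction as detectable activation rate / (GFP loss rate + extra exit rate of activated cells). Doubling that denominator halves my number with no change in activation. These files cannot settle the direction.

So the second cohort goes first to endogenous assays, with no culture beforehand. I will pool lineage-negative Sca-1+ c-Kit+ (LSK) cells for phospho-p65 Ser536, and use HSCs for Il6 qPCR and surface staining of IL-6R and TLR4. My paragraph will follow those results.

Today I can regate each mouse into CD150+ CD34− LSK HSCs and CD34+ LSK progenitors. If green cells are relatively scarce among HSCs only at 25 months, selective exit is plausible.

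Could the old reporter simply be silenced? I will set up paired LSK wells, one unstimulated and one with LPS at 200 ng/ml plus Pam3CSK4 at 1 µg/ml, and read them eight hours later. If old cells barely respond, I must consider silencing or defective signaling.

I also need to know how the positives fare. I will sort GFP+ and GFP− HSCs from both ages, start methylcellulose dishes with 500 each, and replate 5,000 cells on day twelve. My deficit will be 1 − (GFP+ secondary count / GFP− secondary count).

If the endogenous readouts drop, I can write "declines." If they climb, I will write "increases," and offer loss of activated HSCs as an explanation provided induction survives and the old deficit is larger. I should word that cautiously. The precedent is a single reporter line, ours may be more sensitive, and only fate tracing would show cells leaving.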